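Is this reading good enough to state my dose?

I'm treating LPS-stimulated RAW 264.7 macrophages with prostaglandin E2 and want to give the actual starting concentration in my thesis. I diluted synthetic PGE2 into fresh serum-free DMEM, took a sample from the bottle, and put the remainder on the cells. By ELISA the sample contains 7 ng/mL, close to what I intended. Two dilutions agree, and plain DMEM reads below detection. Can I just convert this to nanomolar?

Yes. Multiply 7 ng/mL by 2.84 and report a starting concentration of about 20 nM, measured by ELISA.

These kits can overstate PGE2 once activated macrophages have conditioned the medium. The likely explanation is that the cells secrete related lipids, including PGD2 and thromboxane, that the antibody may also pick up. However, you drew your sample from the bottle before the medium met any cells, and it contained no serum. The only prostaglandin supplied was the one you meant to measure. Your blank and agreeing dilutions are appropriate routine controls for such a solution, and you have no need for mass spectrometry or a downward adjustment.

In your methods, name the kit and say that the value describes the medium as prepared.

Measuring the wells after incubation would be another matter. Experience with the bias is mixed, so you would want to test your kit on paired aliquots against isotope-dilution liquid chromatography with tandem mass spectrometry before quoting absolute values for those samples.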